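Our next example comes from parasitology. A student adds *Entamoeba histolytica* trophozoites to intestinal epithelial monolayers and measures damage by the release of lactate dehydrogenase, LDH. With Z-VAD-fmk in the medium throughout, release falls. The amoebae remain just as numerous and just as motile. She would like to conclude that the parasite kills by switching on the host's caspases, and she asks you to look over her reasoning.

Remind her that the amoebae were drugged too, and that they secrete cysteine proteases. There is a precedent in *Staphylococcus aureus*: Z-VAD-fmk inhibits purified staphopain A, an enzyme that itself promotes apoptosis-like epithelial death. A microbe can stay alive and plentiful while its damaging protease is blocked, so counting settles nothing.

That precedent doesn't prove the same happens with amoebae. She must test it. Have her titrate the drug across her working dose against the purified amoebic proteases, using a fluorogenic substrate with vehicle, no-enzyme and E-64 controls.

If they are inhibited, she should compare parental, protease-deficient and restored lines where available, waiting until each causes measurable lysis. Protection equals 1 − (drug LDH / vehicle LDH), with matched amoeba-free backgrounds removed. Remaining protection points to another target. Vanishing protection fits either the parasite enzyme or caspases downstream of it.

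Finally, she should use caspase-knockout host cells and watch whether activation comes before rupture in normal ones. Meanwhile, she can claim only that the drug reduced lysis.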